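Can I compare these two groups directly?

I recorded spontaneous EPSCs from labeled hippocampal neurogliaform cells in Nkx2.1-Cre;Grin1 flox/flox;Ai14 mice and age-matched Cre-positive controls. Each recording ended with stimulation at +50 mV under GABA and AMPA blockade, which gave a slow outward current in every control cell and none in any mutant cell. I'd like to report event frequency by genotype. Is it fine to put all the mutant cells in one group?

A quick pooled average understates the effect when labeled cells keep their receptors. That is a concern with Htr3A-Cre BAC, where roughly a quarter become null and half hold NMDA/AMPA ratios above 1, even at three weeks. There you would classify cells individually and use the escapers as controls in the same slices.

Your final step already checked this, however, and every mutant cell lacked NMDA current, as expected with Nkx2.1-Cre. You have nothing to separate. Go ahead and compare frequency by genotype, accounting as usual for cells from the same mouse.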